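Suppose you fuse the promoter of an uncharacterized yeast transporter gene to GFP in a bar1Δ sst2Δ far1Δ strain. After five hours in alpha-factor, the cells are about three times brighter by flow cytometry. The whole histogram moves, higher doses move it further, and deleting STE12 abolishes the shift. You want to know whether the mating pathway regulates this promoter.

**1. Do these observations establish induction?**

They do not. Pheromone can raise reporter per cell three- to fourfold even from constitutive promoters. This general boost also shifts whole populations, grows with dose, requires Ste12 and persists without FAR1.

**2. What would separate the two explanations?**

Treat matched PGK1 and TDH3 promoter reporters and a reporter-free strain in parallel, keeping shmoos inside your gates. Subtract treatment-matched autofluorescence, divide by linear side scatter, and take the treated/untreated ratio. Both constitutive controls should come out near one, or else scatter has not captured the boost. As a cross-check, divide the transporter reporter's raw fold change by that of the controls, including the uncertainty in each.

**3. What would it mean if the controls also tripled?**

The corrected change would be 3/3 = 1, meaning no detectable specific regulation. Only a value clearly above or below one would suggest induction or repression, which you would confirm by measuring mRNA. Report the raw and corrected values in either case.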